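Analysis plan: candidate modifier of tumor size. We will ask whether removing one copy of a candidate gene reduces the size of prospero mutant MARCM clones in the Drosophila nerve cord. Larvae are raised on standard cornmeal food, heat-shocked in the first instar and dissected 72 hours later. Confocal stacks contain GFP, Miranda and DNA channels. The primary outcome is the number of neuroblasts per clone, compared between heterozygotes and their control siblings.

Clone boundaries will be taken from GFP. That choice would be unsafe for late-induced clones held about a week in larvae unable to pupariate, because many mutant neuroblasts then become quiescent-like and lose the label while retaining Miranda. Our clones are induced early and collected after three days of normal development, while they are actively growing. GFP is therefore a suitable marker, and no adjustment is planned.

An analyst blinded to genotype will segment each GFP-positive clone in three dimensions, using the same threshold rule throughout. Miranda-positive cells within that boundary will be counted, with the DNA channel used to separate neighbors. Clones cut off by the stack edge or inseparable from another clone will be excluded, and exclusions will be reported by genotype.

Counts will be analyzed with a negative binomial mixed model, with genotype and dissection batch as fixed effects and larva as a random effect. We will report the ratio of mean counts with its 95% confidence interval. An interval wholly below one will be read as evidence that heterozygotes form smaller tumors.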